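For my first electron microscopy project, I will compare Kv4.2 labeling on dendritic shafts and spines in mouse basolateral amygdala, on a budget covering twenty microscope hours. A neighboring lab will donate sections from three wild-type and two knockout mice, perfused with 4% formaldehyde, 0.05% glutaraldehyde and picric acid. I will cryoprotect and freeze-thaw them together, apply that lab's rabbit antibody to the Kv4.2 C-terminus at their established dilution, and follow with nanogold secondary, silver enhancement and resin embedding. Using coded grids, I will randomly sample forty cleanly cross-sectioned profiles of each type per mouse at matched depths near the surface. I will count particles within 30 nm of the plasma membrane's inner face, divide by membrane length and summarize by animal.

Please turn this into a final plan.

For a real difference between shafts and spines to appear, the epitope has to survive fixation and the reagents have to reach it in both compartments. Your preparation suits that well. The glutaraldehyde is low, freeze-thawing opens access to the cytoplasm, and the tissue and antibody come from the same lab, so incompatible fixation seems unlikely. The Kv4.2 C-terminus is cytoplasmic, which puts the label on the side of the membrane you are counting.

Uneven penetration could create a false difference, but you are matching depths near the surface. Variation in silver enhancement is limited by processing the sections together and comparing compartments within each mouse. Dividing by membrane length handles the larger perimeter of shafts, and the knockouts will show whether either compartment attracts more background. The postsynaptic density may exclude reagents, so the spine value will mainly describe extrasynaptic membrane. That is a normal limit of pre-embedding labeling and leaves your comparison useful.

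Counts and time are tighter. Many small spine profiles may carry no particles even when the channel is present, but those zeros are valid data, and forty profiles per animal should reveal a large difference if labeling is reasonably strong. Three wild-type mice cannot establish that similar densities are truly equal. Four hundred profiles in twenty hours allows three minutes each, which is probably enough even for a beginner, since one field often contains several profiles and measuring happens away from the microscope.

I would adopt the plan as written. Process all five animals together, code the grids, and photograph forty shafts and forty spines per mouse at matched depths. Count particles and measure membrane on the saved images, then decode and report the paired shaft and spine densities for each wild-type mouse beside the knockout values.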